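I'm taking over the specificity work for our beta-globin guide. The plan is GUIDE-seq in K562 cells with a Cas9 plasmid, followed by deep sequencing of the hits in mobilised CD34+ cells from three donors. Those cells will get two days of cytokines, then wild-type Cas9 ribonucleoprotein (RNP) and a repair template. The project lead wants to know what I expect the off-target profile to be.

My instinct is to say that it will be clean, since brief RNP exposure generally does less stray cutting than sustained expression. But I notice that the second stage can only cross entries off a list written under other conditions. It can never add one. Any such funnel loses whatever is faint in the model and active in the real material, however carefully the survivors are measured.

For us, K562 cells write the list. Tag capture may overlook a seldom-cut site, and progenitors may favour different sites, perhaps because their chromatin, repair and delivery differ. So I could get a full row of negatives and call the guide clean while another locus carries a few tenths of a percent indels. There's too little evidence to say how likely that is.

I'll tell her that the hits may all be negative, but that we can't claim specificity until predicted sites have been sequenced in CD34+ cells too. I'll run COSMID with up to three mismatches in the 19 PAM-proximal bases, and pool its output with the hits, expecting dozens of loci. Nothing gets dropped for being quiet in K562. The whole panel will be read at our treatment dose beside donor-matched mocks, with any weak signal confirmed in the other donors.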